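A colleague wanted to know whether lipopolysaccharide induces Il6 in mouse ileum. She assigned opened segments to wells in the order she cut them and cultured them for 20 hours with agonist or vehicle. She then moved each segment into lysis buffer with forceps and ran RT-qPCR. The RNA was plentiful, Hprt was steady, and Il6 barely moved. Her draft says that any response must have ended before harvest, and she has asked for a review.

Blaming the timing could mistake a discarded response for one that has faded. By 20 hours, villi have been falling into the medium, and forceps leave them behind. Those fragments can account for all the detectable induction. Her yield and Hprt values offer no protection, because the remaining wall supplies both.

She should repeat the same time point and recover the villi. At dissection, she should sort 1-cm distal segments into those with and without a Peyer's patch, then form agonist and vehicle pairs of each kind within each mouse. Cutting order leaves this to chance, although villi from segments with a patch can give the larger response.

At harvest, the plate goes on ice. Each segment is lifted out and gently rinsed in cold PBS. That rinse, all the medium drawn up with a wide-bore tip, and a rinse of the empty well go into one tube. She should spin it at around 500 × g for five minutes at 4 °C and store the supernatant for protein assays. The pellet is the sample her first attempt lacked. It should be lysed straight away, with a second spin to recover it if washing is necessary. The segment is homogenized on its own, since combining them would dilute a villus signal.

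For each fraction and segment kind, she should subtract the Hprt Cq from the Il6 Cq to obtain ΔCq. Fold change is 2^−(treated ΔCq − control ΔCq), and each mouse counts once.

The spin has not been validated, so a pilot should confirm villi in the pellet by microscopy, with more spinning if pieces stay suspended. She should also compare pellet RNA yield and integrity between treatments, which might alter shedding or survival. Where this response lies is still an open question, so every fraction needs testing. If none changes, earlier harvests and a check of agonist activity become the sensible next steps.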